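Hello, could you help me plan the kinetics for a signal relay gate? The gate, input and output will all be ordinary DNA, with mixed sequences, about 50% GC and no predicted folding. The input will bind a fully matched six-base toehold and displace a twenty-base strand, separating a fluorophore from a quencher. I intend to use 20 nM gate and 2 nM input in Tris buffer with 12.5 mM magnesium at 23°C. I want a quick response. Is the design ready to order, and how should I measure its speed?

Fluorescence curves like the ones you will collect arise as the input binds the toehold, works through the duplex by branch migration and separates the dye from its quencher. With gate in excess, the signal approaches its final value approximately exponentially. Longer toeholds make each encounter more likely to succeed, until further bases add little.

Stopping at six can cost speed when DNA invades a PNA–DNA duplex at 37°C, where the gains can continue through ten bases. Your strands are all DNA, with mixed sequences, at room temperature. Those are the conditions in which the plateau near six is well established, so your choice is sound.

1. Order purified strands as designed. Anneal the gate in your working buffer with a slight excess of the quencher strand, so that little fluorophore is left unquenched. Remove leftover single strands by native gel purification.
2. Equilibrate 20 nM gate at 23°C and record a baseline. Prepare a second sample that will receive buffer alone, to track background and drift.
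3. Add input to 2 nM, mix quickly and read every few seconds. The early points matter because the reaction may be mostly over within a couple of minutes.
4. Estimate the duration from t₉₀ = 2.3/(kC), where k is the rate constant and C is the gate concentration. A typical all-DNA value of 10⁶ M⁻¹s⁻¹ gives about 2 minutes, while 10⁵ M⁻¹s⁻¹, at the slow end, gives about 19. Record until the trace is flat.
5. Subtract the control and fit a single exponential. Divide the fitted rate, in s⁻¹, by 2 × 10⁻⁸ M to obtain k.
6. Repeat with fresh mixtures to check reproducibility, and schedule routine readings after the measured t₉₀.

Go ahead and order the gate with its six-base toehold.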